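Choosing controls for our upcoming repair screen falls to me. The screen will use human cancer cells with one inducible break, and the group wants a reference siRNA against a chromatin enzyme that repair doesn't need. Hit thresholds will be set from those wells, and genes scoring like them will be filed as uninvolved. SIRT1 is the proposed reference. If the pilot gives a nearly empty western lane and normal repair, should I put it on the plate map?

Giving SIRT1 that job assumes it is dispensable, and this pilot wouldn't establish that. In human cancer cells with a single break, a convincing knockdown can leave substantial SIRT1 ChIP signal at the site, with recruitment only weakened or late. I could be defining "uninvolved" with an enzyme that still gets there.

What would qualify it? I'd need ChIP beside the break for SIRT1 and its substrate H4K16ac, normalized to input and compared with repair. I'd sample both siRNA groups uninduced and at 0, 4, 16, 24 and 48 hours after washout, so that a delay couldn't pass for absence. Controls would have to recruit clearly, and knockdown cells not at all. With lingering recruitment, my first try would be a knockout or degron, measured the same way.

The filing rule needs changing too. Whether our other targets behave like SIRT1 is unsettled, so I can't assume their siRNAs clear the break.

I'll set thresholds from non-target wells, file unchanged genes as "requirement unresolved", and leave SIRT1 out of the reference wells while I add the ChIP series to the pilot.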